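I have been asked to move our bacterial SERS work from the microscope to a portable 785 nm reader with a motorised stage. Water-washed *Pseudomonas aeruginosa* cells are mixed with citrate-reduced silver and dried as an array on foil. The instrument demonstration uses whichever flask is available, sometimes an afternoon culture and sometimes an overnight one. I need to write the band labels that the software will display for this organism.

I could paste in purine labels, since the cells are washed. But the new reader still looks at dried cells, and drying appears to release what they held at harvest. Pyocyanin could therefore dominate even though it is normally secreted. Flask colour won't warn me, because a late exponential harvest can give mostly pigment bands while a blue-green overnight culture gives almost none.

So culture age has to be fixed before the labels are. I'll start at OD 0.15, harvest at 3, 6 and 24 hours, and adjust each sample to OD 0.3, confirming by plating. After three washes and 90–180 minutes of drying with silver, I'll average positions around each ring, in triplicate on three days. Whole spectra get compared with pyocyanin and nucleobase standards on this reader.

I also need blank colloid, sterile medium, filtered final wash and the supernatant of undried cells mixed with colloid. Bands unique to dried cells would support release. The evidence for this timing is thin, so my own series will decide the demonstration's harvest time.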